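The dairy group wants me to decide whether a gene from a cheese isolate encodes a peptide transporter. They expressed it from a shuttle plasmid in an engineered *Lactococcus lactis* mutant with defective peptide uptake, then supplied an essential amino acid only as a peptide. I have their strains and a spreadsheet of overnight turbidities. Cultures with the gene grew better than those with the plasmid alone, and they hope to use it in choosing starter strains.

I should test whether the empty plasmid harms this host before giving the gene any credit. That means growing both existing strains beside the plasmid-free mutant, an unrelated-insert control and, ideally, an inactivated transporter. If just the empty-plasmid strain falls behind, the supposed benefit is probably an artefact. Repeating their original pair would only repeat the ambiguity.

My reason comes from *E. coli* GR536, where intact pBAD30 encourages lysis by prophage ϕ80. Breaking the cloning site or removing the host's resistance cassettes reduces that lysis, and so an insert can look useful regardless of its function. That is one pairing with no known mechanism. Lactococci often carry prophages, but I cannot assume they respond similarly.

To find out, I will log OD600 every six minutes and draw linear plots, watching especially for plateaus or drops below roughly 0.25. Overnight regrowth could have hidden these from the spreadsheet. A second set of cultures will get plentiful free amino acids. If they also lyse, starvation is an unlikely cause.

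I will centrifuge samples bracketing any plateau and spot tenfold supernatant dilutions onto a sensitive lactococcal strain in soft agar. The titre per mL is plaques × fold dilution / mL spotted. Blank lawns might only mean I chose the wrong indicator. I want parallel viable counts, since heavy phage release can coexist with decent growth. A matched receptor mutant, if available, would help identify the phage, and sequencing can confirm a prophage.

Should the empty plasmid fail, I will substitute an inactive-insert or cloning-site-deleted version. FLP excision applies only if this host has FRT-flanked resistance cassettes. Any prophage will remain, so the substitute must grow like plasmid-free cells without an early drop. If the original passes, I will keep it.

I will report complementation only for an advantage over validated controls that is specific to the peptide medium, and transport only after measuring peptide uptake.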